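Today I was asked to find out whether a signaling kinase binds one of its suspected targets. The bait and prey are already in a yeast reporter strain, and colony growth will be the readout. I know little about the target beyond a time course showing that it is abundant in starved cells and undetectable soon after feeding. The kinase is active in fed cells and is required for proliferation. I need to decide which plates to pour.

I should pour plates containing 75 µM MG-132, 0.003% SDS and 0.5% DMSO. Any plate that feeds the yeast probably also removes my target. Turning off the kinase might save the protein, but would cost me the growth I am measuring. Inhibiting the proteasome lets the marked protein persist with the kinase still working.

For a liter of agar at 55°C, that means 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. I must remember the detergent, since uptake is poor otherwise.

I'll make plasmid-selection plates and one selection per reporter, each with a DMSO/SDS twin. All will receive tenfold dilutions of my pair and both controls. After three days at 30°C, I'm looking for an advantage over the negative control that is specific to reporter selection.

I am assuming proteasomal turnover, and these concentrations are barely tested. An immunoblot with and without drug will tell me whether a blank result means anything. Growth would still need biochemical confirmation, given how broadly MG-132 acts.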